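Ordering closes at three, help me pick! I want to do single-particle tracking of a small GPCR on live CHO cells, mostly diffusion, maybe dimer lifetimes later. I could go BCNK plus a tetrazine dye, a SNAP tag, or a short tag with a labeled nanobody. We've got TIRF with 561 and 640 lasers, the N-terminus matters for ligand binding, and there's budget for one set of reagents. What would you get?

I'd get BCNK and a cell-impermeant, photostable tetrazine dye for the 640 laser, such as ATTO 643. It leaves the N-terminus alone, and modest expression suits tracking.

1. Make sure you have the matching synthetase/tRNA plasmid.
2. Try two or three extracellular loop sites away from the binding pocket, and check ligand responses.
3. Start with 250 µM BCNK overnight, wash out thoroughly, and label with 0.1 to 1 µM dye for 10 minutes. Aim below one spot per square micron, with a no-BCNK control.

Dimer lifetimes will benefit from adding a 561 dye later. Live-cell BCNK labeling can leave most receptors dark, which is fine for diffusion but hides most dimers. Yields vary between systems, so check yours against a brightness-calibrated eGFP fusion before the dimer work.

If you need data soon and have no suppression system running, choose C-terminal SNAP with a permeable JF646 ligand, then check signaling. The nanobody comes last, since an extracellular tag risks disturbing binding.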